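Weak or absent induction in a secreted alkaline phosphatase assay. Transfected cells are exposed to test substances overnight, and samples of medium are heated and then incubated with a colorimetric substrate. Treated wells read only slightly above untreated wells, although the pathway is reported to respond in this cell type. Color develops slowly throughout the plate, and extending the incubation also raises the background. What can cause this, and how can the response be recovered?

Slow color throughout the plate most likely means too little active SEAP, usually from poor transfection. Test a constitutive SEAP plasmid and a known inducer. If both are weak, improve transfection, use less medium and collect at 48 hours.

Purified placental phosphatase, spiked in before and after heating, checks the assay. Loss with heating suggests overheating, so use 65°C for 10 to 30 minutes. If both spikes are weak, make fresh pNPP in diethanolamine buffer, pH 9.8, with magnesium, and avoid phosphate and EDTA.

If only induction fails, change the medium at dosing to remove accumulated SEAP, lower the serum, and titrate the compounds while checking viability.

Read 405 nm kinetically at 37°C and subtract the slope for untransfected medium. If signal remains marginal, switch to a chemiluminescent substrate.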